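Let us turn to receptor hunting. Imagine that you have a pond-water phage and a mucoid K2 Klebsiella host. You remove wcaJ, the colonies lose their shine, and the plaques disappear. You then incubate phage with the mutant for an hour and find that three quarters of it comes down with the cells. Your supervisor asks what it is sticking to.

You will want to say a second receptor. But dull colonies show only that bulk capsule has gone. Even ΔwcaJ can keep large polysaccharide and capture most of your phage, while another mutant, just as dull, captures next to none. So take at least two different capsule mutants. Run extracts from equal cell numbers on an alcian blue gel, and measure adsorption at ten and sixty minutes. If binding follows the large polymer, suspect that polymer first. Labs disagree on how often this happens, so find out for your own strain.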